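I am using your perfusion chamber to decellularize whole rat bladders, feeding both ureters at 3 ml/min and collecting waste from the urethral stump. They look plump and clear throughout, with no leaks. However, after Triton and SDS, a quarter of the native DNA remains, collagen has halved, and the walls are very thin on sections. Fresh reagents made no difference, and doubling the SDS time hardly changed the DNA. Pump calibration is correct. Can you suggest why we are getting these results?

My best bet is that draining through the urethra is keeping the bladders overinflated. A rat bladder holds only about 1 ml, so at 3 ml/min any resistance at the outlet fills it. Bladders that stay plump end up thinner, with less collagen and more residual DNA, even when they look clear. Stretching probably damages the matrix, while pooled fluid lets released DNA settle back onto it.

Cut off the apex so that fluid enters through the ureters and drains straight out. You can then keep 3 ml/min, widening the opening if the bladder swells. Bathe the outside in detergent too.

If you need the dome intact, shorten the urethral stump, insert the widest catheter that fits, and let it drain freely at chamber level. Start at 0.2 to 0.5 ml/min total, keeping the bladder soft. This route is less certain, so check DNA and collagen against a bladder with the apex removed.

To check drainage, tee a vertical open tube into the inlet at bladder height and subtract the reading obtained with the cannulas alone. More than about 10 cm of water, or deflation when you open the outlet wider, points to back pressure.

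Return to your original SDS time, since longer exposure in a filled bladder risks more damage while clearing little extra DNA. If DNA remains above about 50 ng/mg dry weight once drainage is fixed, or DAPI shows diffuse staining without intact nuclei, rinse out the SDS thoroughly, then use DNase at about 50 U/ml with magnesium for two to four hours at 37°C.

Run one opened bladder in a shaking flask with the same solutions. If it retains more collagen and thickness than your filled bladders, that implicates pressure and gives you a fallback method. If both it and the freely drained bladders lose collagen, reduce the SDS concentration.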